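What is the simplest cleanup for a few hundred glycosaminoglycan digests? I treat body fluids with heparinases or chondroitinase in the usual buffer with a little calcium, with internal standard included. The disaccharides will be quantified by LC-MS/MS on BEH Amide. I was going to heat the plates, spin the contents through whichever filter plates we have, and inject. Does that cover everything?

**Best answer:** These digests are made with calcium to support the enzymes, and free calcium follows the disaccharides through the ultrafilter into every injection. BEH Amide reportedly loses separation quickly with such samples, even at around 0.1 mM calcium, unless EDTA is added. Isomers then overlap and can read too high. You therefore want EDTA for the column's sake, although heat is enough to stop the reaction.

Treat unknowns, calibrators and blanks alike:

1. Work out total calcium as buffer calcium + specimen calcium × specimen volume / digest volume. Confirm that 2.5 mM EDTA exceeds it, with room for magnesium.
2. Let digestion finish, then add EDTA to 2.5 mM. The volume is digest volume × 2.5 / (stock mM − 2.5), so 100 µL needs 5.3 µL of 50 mM stock.
3. Seal and heat for 10 minutes at 95 °C.
4. Centrifuge for 5 minutes at about 3,400 × g.
5. Spin the supernatant through 30 kDa regenerated cellulose at the same settings. Avoid polyethersulfone and polypropylene filter plates, which can shed PEG-like polymers. Test your plate beforehand by scanning water and acetonitrile washes for peaks 44 Da apart.
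6. Combine equal volumes of filtrate and acetonitrile in glass inserts.

Condition a new column with processed, pooled matrix until separation settles, then watch retention, peak width and isomer resolution in a recurring pooled control.

The evidence is a single laboratory's experience, calcium's role is presumed, and the dose was never optimized. Still, fear of ion suppression is a poor reason to skip the step. Compare signals with and without EDTA on a spare column, and if the loss matters, divert its elution window to waste or use less while keeping an excess. Only cerebrospinal fluid has been formally qualified, so plasma and urine each need validation.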